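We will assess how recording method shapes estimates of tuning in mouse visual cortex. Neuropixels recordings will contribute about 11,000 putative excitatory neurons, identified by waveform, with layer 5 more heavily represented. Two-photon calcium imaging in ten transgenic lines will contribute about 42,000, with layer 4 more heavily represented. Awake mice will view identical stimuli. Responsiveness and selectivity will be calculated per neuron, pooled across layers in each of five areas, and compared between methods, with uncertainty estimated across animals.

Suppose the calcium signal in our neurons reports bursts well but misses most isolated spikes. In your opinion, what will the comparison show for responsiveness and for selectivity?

Let's start with what each method sees when a neuron fires. The electrode registers isolated spikes and bursts alike, whereas our calcium signal mostly registers bursts. If we draw a tuning curve in spikes, the peak contains plenty of closely spaced spikes, while the flanks contain mostly scattered ones. Passing that through the indicator preserves the peak and pushes the flanks toward zero, so the curve sharpens. A neuron that answers even its best stimulus with only a spike or two may fail our responsiveness criterion altogether.

Could the different layer mixtures produce or reverse this pattern? Layer 5 cells tend to fire more and be more broadly tuned, so pooling could push in the same direction. But the bias is approximately the difference in sampling share multiplied by the difference between layers. As a rough illustration, a 25-point shift in share and a 0.15 difference in selectivity index give about 0.04. Losing most isolated spikes acts in every layer and should do considerably more. For sampling to dominate, we would need nearly separate populations with very different tuning, and we can readily check by reweighting to common layer proportions.

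We should also consider which cells get counted. Spike sorting misses very quiet neurons and sometimes mixes spikes from neighbours, raising apparent responsiveness and broadening tuning. That could widen the gap, so we shouldn't attribute all of it to the indicator, but it leaves the direction intact.

So we expect Neuropixels to show a larger fraction of responsive neurons, and imaging to show higher selectivity, especially among the neurons that qualify as responsive. This should hold broadly across the five areas and survive matching by layer. Preferred stimuli should agree better than tuning sharpness does, because the strongest responses are the ones both methods capture.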